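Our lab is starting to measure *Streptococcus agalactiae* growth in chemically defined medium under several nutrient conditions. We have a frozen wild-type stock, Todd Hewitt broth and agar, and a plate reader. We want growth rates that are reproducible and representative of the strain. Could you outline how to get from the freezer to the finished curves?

Plan around keeping the generations in defined medium few. Acclimating cells in it overnight seems sensible, but one to three such cultures can enrich mutants of the fatty acid synthesis repressor FabT, so your curves could overstate wild-type growth.

1. Streak on Todd Hewitt agar and grow at least three colonies separately in Todd Hewitt broth for one night.
2. Dilute into fresh broth, harvest near OD600 0.4, and keep a reference pellet.
3. Wash twice in sugar-free defined medium. Start each condition, plus a no-sugar control, near 0.05.
4. Skip the first one or two doublings, fit the linear part of log OD, and report lag separately.
5. Amplify and Sanger sequence *fabT* from the reference pellets and whole endpoint populations. Double peaks or overlapping traces indicate a mixture, although variants below about 15–20% each can go unseen.

The evidence for this selection is limited to one strain background and one recipe. To check yours, sequence triplicate cultures after one and three passages in each medium. If they stay wild type, preculture in defined medium is reasonable.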